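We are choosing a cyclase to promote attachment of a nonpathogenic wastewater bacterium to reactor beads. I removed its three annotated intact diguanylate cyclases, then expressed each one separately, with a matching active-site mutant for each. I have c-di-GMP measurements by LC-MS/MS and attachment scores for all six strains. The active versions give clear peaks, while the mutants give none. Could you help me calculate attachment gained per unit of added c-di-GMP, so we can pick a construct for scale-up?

The customary calculation subtracts each mutant from its active partner, but it assumes the mutant leaves the host unchanged. A deletion strain can hold nearly wild-type c-di-GMP and lose all detectable signal when dead cyclase is expressed. An inactive protein can also affect phenotypes. Both halves of your ratio could therefore be wrong, and so could the ranking. These effects rest on limited evidence, with mixed results elsewhere, so test for them in your isolate.

1. Add the deletion strain carrying empty vector. This matters most, because your baseline is undetermined without it. Grow it beside your six strains and wild type with empty vector, keeping inducer, antibiotics and growth phase alike. Measure both c-di-GMP and attachment.

2. For each readout, calculate active minus empty vector. Divide the attachment difference by the c-di-GMP difference, provided the latter is clearly above zero.

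3. Calculate mutant minus empty vector to reveal each dead protein's own effect. Use active minus mutant to judge dependence on catalysis. If both versions improve attachment equally, don't credit the gain to added nucleotide.

4. Keep nondetects as upper bounds. If the baseline is measurable and a mutant is not, the fold reduction is at least baseline divided by detection limit. If empty vector is also undetectable, state that with the limit and conditions.

5. If a pool persists, search cyclase pseudogenes for complete catalytic domains beyond a stop or frameshift, and for nearby alternative starts. Restart or readthrough can produce working enzyme.

6. Express each candidate through to its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare its c-di-GMP with empty vector and a version lacking the catalytic domain.

7. Delete the positives from your deletion strain and compare with the immediate parent, since overexpression only shows capability. Some c-di-GMP may still remain.

8. Before committing to a construct, confirm the pattern with a riboswitch reporter at several times, including under reactor conditions.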